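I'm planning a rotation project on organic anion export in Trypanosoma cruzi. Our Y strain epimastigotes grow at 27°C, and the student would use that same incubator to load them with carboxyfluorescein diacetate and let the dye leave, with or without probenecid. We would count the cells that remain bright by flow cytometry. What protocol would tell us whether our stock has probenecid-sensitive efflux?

Keep growing the parasites at 27°C, but have the student do the assay at 37°C. In Y strain epimastigotes, probenecid leaves few extra cells bright at the growth temperature, which could easily pass for a negative result. At 37°C, expect roughly a third to a half of the population to move into the retaining gate.

1. Prepare four tubes: 7.5 mM probenecid and a solvent control for 37°C, and an identical pair for 27°C.
2. Load for 30 minutes with 5 µM carboxyfluorescein diacetate in RPMI containing glucose.
3. Read a small aliquot immediately, so that altered loading can be told apart from blocked efflux.
4. Wash the rest and give it 30 minutes in dye-free RPMI, maintaining each tube's temperature and drug concentration.
5. Add a dead-cell stain, particularly for the warm tubes, and gate each pair against its own control.

Use the 27°C pair to describe transport under growth conditions, and decide whether your stock has probenecid-sensitive efflux from the 37°C pair.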